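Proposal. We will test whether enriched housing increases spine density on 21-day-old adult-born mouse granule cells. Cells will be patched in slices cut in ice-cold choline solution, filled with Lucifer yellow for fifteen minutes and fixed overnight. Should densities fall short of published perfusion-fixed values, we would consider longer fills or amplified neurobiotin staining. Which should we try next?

Review. Both fallbacks seek more signal from a procedure performed on living cells, which may react to the delivery itself. In cotton, the bacterial strains that give the strongest reporter signal also provoke the most wound-responsive transcription.

Your delivery involves a blade and a pipette, and may make new spines retract, though that is unproven. You could spend months trying to illuminate spines that are gone.

Expect these cells to read about 45% below perfused ones even when very bright; the gains seen in sliced CA1 do not transfer. If bright fills disappoint, compare filled cells, unpatched labelled neighbours and matched perfused cells. A deficit in the neighbours implicates slicing or fixation, and a further deficit implicates patching or filling. Since the drop appears proportional, express the housing effect as a ratio within one preparation.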